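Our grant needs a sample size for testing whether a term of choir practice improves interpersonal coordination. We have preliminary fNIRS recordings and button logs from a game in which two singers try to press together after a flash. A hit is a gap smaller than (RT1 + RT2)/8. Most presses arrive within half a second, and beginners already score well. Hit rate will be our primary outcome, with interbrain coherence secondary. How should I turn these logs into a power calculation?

Hold off on using that baseline. At those speeds, two singers can collect hits just by reacting to the flash, since quick reactions land close together anyway. You could end up powering a study of reaction consistency. Rescoring cannot recover a strategy that nobody used, so collect fresh preliminary data with a game that discourages racing.

The essential change is a margin that narrows smoothly for quick presses. Take each RT in seconds from flash onset. Set A = (exp(RT) − 1)/2.5 when RT is under 1.6 s, and A = RT otherwise. Count a hit when |RT1 − RT2| < (A1 + A2)/8. This roughly halves the margin at 0.3 s. Leave the gap untransformed, or you will undo the penalty.

Next, ask singers to press at the same moment and to consider their speed before each round. Tell them that responding fast makes the task harder, without giving away the equation or breakpoint. Provide time to deliberate, such as 5 s beforehand and a 6 s response limit, and penalize early or absent presses.

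The method rests on limited piloting, and labs report mixed outcomes, so test it yourself. Have some pairs race and others coordinate. If the racers do as well, tighten the fast margins without introducing a noticeable jump. Check that true partners beat artificial pairs assembled from separate sessions. Examine raw gaps and RT distributions too, because waiting widens the margin even without better timing.

Then simulate power from the new baseline, the variation between pairs and the smallest improvement you care about. Scores can change with repeated play, so give a comparison group the same testing schedule.

For coherence, select the band from the spectrum averaged across conditions, as longer trials move the task frequency. Subtract artificial pairs' coherence to reduce common task effects, and do not assume that the penalty will enlarge the neural effect. If one arm must exactly replicate earlier work, retain the old rule there and report the frequency of racing.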